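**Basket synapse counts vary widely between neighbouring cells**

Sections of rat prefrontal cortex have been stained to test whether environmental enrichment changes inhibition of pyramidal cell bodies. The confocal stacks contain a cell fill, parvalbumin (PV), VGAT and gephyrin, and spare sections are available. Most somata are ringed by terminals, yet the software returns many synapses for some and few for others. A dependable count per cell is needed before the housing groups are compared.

The usual pipeline accepts only boutons paired with gephyrin, which drops real synapses, especially small ones. In mouse neocortex, expect roughly 20–35% of verified somatic inhibitory synapses to lack detectable gephyrin. With confocal intrabody imaging, about 60% of PV appositions can lack it, including some that serve neighbouring cells. The fraction varies between cells, and altered gephyrin content could imitate an enrichment effect.

Restain with GABA-A receptor α1 added. Hide gephyrin and mark all PV/VGAT boutons touching the soma, trying several size cutoffs. Accept those with α1 between bouton and soma, choosing the distance limit against shifted-channel controls. Then inspect every plane for gephyrin. Report appositions, confirmed synapses and the gephyrin-positive fraction for each cell and rat. Do not lower thresholds to force pairing or apply a fixed correction.

Bright gephyrin on dendrites at the same depth argues against failed staining. Findings differ between laboratories, and rat tissue needs its own calibration, so validate the confocal rule by examining some gephyrin-negative contacts with array tomography or serial electron microscopy.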